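Dear Mara,

A quick look at a nearly normal RNA stain can persuade you that a mouse brain region has escaped a receptor deletion. Many of its neurons may nevertheless lack receptor currents. The stain is nonlinear, and positive cells probably mask their neighbours, so you must record from individual neurons.

Platelets offer a similar trap. Mild inhibition of their myosin motors sharply cuts pulling force while barely changing shape, probably because building that shape takes little myosin activity. Each readout stays near its maximum through a considerable loss. Now for your project.

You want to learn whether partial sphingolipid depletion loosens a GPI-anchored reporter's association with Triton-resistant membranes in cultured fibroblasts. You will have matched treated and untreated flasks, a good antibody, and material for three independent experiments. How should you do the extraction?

You are seeking a change of degree, which any test satisfied by a remnant of normal function will understate. Insolubility in the customary cold extraction could be your stain or platelet shape, persisting after association has weakened. The usual warm partner, 37°C, tends to release the protein regardless. You might wrongly call the depletion harmless.

Unlike those researchers, you can keep your measurement and change its conditions. Compare at an intermediate temperature, where only the weaker association should give way. The evidence comes from a trypanosomatid, so check in fibroblasts: extract untreated cells in 1% Triton for ten minutes at several temperatures, starting with 20°C. Choose the one where the reporter begins to dissolve, hold it steady, and compare pellet/soluble ratios there, keeping 4°C and 37°C as controls.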